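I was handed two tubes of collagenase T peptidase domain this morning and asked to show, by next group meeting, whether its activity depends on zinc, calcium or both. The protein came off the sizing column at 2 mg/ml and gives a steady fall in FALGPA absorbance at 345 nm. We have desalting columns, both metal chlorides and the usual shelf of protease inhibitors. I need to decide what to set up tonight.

My instinct is to reach for 1,10-phenanthroline, since it takes zinc and leaves calcium. But I need the loss to be reversible. With this domain, a night in 10 mM phenanthroline removes around half the activity for good, whether I then offer zinc, calcium or both. I could misread that as zinc being irrelevant. Perhaps it distorts the zinc site, though that explanation is untested. EDTA inactivation can be reversed, so EDTA it is.

Tonight I'll put one aliquot in 10 mM EDTA at 4 °C and give another only buffer. Tomorrow both get desalted into 250 mM Tricine, 400 mM NaCl, pH 8.2, and diluted to 0.1 mg/ml. Tricine binds zinc, so changing buffers would mean retitrating it.

That gives me eight tubes, with each aliquot receiving nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both. After 30 minutes at 4 °C, I'll assay at 10 µg/ml and 25 °C in matching buffers. A ninth condition will be stripped enzyme with 1 mM EDTA present during turnover, which should read lowest.

I'll span 0.03 to 3.5 mM substrate and fit v = Vmax[S]/(Km + [S]), expecting mostly Vmax to move. Single-metal effects can vanish in the scatter, so I need triplicates and an independent repeat. My 100% will be the mock with both metals, because column-fresh protein may be just half active.

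I mustn't panic when the stripped sample still works. Some molecules may shield their metals until substrate opens them, and I gain little by chasing zero. Success means little change with either metal and something like four times the baseline with both.

Reports from other groups are inconsistent, so this might not apply to our batch. I'll check by running a spare aliquot through phenanthroline and the same four additions.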